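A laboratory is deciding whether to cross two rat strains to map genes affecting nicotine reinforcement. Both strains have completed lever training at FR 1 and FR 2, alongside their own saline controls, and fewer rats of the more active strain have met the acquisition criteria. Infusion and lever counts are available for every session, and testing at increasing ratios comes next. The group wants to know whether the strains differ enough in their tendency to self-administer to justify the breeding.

The cross is only useful if the trait is correctly identified, so begin with how the counts arise. A rat that divides 120 presses evenly between the levers at FR 2 can earn about 30 infusions. If that is all the nicotine it seeks, little pushes it to choose. At FR 20, the same behavior earns about three, and favoring the active lever pays. Thus a reinforced rat can fail a preference test at low cost and pass at high cost. Discarding it early could lead the laboratory to map speed of discrimination while believing it was mapping reinforcement.

Activity and cues also generate infusions without any drug, so substantial intake has to be defined against each strain's own controls. These two facts give the procedure, which should be fixed for both strains before escalation.

1. For each rolling three-session window, starting at session three, calculate the upper 95% confidence limit of saline infusions as mean + t × SD/√n. Here n is the number of controls, and t has n − 1 degrees of freedom.
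2. Score whether each rat's mean infusions exceed that limit and whether its active presses average at least double its inactive presses.
3. After FR 2, exclude catheter failures. Advance the rats meeting both criteria and, crucially, those meeting intake alone.
4. Count the latter as late acquirers if they reach 2:1 over a predetermined escalation window, and retain their demand data. Do not retest intake, which declines with price. Rats with low training intake or no eventual preference are non-acquirers.
5. Report acquisition after FR 1, after FR 2, and including late acquirers.
6. Tabulate reasons for failure, score saline rats to gauge false positives, and compare demand with and without late acquirers. Compare intake among all rats and among acquirers.

A persistent gap strengthens the case for breeding. One that closes suggests delayed discrimination, although the strains may still differ in consumption. Support for the price explanation is thin, since practice, exposure, and age increase along with the ratio.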